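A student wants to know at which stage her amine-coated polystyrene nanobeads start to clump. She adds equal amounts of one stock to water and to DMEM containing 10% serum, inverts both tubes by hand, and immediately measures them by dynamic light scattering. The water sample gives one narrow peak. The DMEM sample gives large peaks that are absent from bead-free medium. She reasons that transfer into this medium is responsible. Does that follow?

Start by listing what differs between the tubes. Clusters can be inherited from the stock, created by handling, or formed on contact with medium. The narrow water peak excludes the first source. The second matters when aminated beads are sonicated in serum-containing medium, which can aggregate them and calls for an unsonicated control. Both these tubes were simply inverted, so that source drops out too. The blank excludes particles belonging to the medium itself. Her conclusion therefore follows at this bead concentration, and she can proceed to vary medium composition and concentration.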